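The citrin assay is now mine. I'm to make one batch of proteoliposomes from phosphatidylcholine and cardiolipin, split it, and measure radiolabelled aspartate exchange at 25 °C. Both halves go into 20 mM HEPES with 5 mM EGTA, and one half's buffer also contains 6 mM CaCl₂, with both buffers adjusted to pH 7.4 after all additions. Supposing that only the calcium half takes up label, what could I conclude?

Unequal protein incorporation would be the first objection, but both halves come from one reconstitution. What bothers me more is that the intended switch is also a bulk ingredient, missing entirely from the control. Anything added that way can restore a function by a route of its own. A sugar used to turn on a replacement gene in a bacterial mutant can sometimes reverse the defect even when the gene isn't supplied.

Calcium is my switch, and its other route is through the negatively charged lipid headgroups. I could end up announcing an absolute calcium requirement for a carrier that has none.

So that result would show only that this preparation needs something calcium provides. At low ionic strength, stripping divalent cations can silence anionic proteoliposomes, probably by making them unstable. I'll form the vesicles with about 3 mM MgCl₂ alongside the EGTA, and hold free magnesium near 1.5 mM in both halves. I'll also assay citrin lacking its calcium-binding domain. A similar response there would rule out that domain as the explanation.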